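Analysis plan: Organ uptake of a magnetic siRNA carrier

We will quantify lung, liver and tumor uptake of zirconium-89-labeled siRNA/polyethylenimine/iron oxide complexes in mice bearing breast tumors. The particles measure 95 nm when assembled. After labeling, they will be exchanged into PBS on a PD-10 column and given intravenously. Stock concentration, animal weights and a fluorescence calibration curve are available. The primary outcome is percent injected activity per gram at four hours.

All doses will be based on the pool after passage through a sterile 0.22 µm PVDF filter. Desalting can itself generate micron-scale aggregates, which could lodge in the lungs and inflate uptake there. We will budget for losing about a fifth at the filter, then measure the filtrate's activity and particle concentration. Injection volume will equal dose per kilogram × body mass ÷ filtrate concentration. Because the biodistribution benefit is inferred and formulations differ, a nonradioactive rehearsal must confirm recovery, siRNA retention and one size population with a polydispersity index below about 0.3.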